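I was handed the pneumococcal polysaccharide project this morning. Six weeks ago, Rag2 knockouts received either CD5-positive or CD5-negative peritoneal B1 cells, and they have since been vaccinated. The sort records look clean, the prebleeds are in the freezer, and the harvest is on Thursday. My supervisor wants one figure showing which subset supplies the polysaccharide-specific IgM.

My first thought is two bars, one per group. But those labels describe what went in six weeks ago. B1a recipients can accumulate B1b cells through CD5 loss or outgrowth of contaminants, while B1b recipients tend to stay as sorted. Matching bars could then conceal a real difference, and dividing by total B cells would still lump the subsets together.

What I need is two counts per mouse, paired with its serum. On Thursday I will count each lavage, gate CD19-positive, IgM-high, IgD-low, CD43-positive, CD23-negative cells, and only then split on CD5, using a staining control and wild-type cells. Multiplying each subset's fraction of live cells by the live count gives its number.

My figure will show specific IgM against each number, colored by group, with Spearman correlations. If titers follow B1b counts within both groups, and better than they follow total B1 counts, I will suspect CD5-negative responders, although I won't know their ancestry.

Support for this drift is slim and labs disagree, so I'll inspect composition first. If the phenotypes held, two bars will do.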